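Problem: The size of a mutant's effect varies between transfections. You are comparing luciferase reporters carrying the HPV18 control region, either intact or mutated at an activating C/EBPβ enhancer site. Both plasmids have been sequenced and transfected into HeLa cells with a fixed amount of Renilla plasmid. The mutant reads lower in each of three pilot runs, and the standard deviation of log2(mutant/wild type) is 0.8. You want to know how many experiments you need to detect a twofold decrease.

Solution: Treat this as ordinary experimental scatter and run a standard power calculation.

More replicates are futile when the host cannot activate transcription through the site. That is a concern in C33A, where such mutants tend to match wild type, possibly because the line has little or no BRM and BRG1, the SWI/SNF ATPases. Your cells are HeLa, where losing the site typically lowers activity about fourfold, and your pilot points the same way. There is no reason to change hosts or investigate coactivators.

For 80% power at a two-sided 5% level, use n = 8(s/d)² + 2, where s is the pilot standard deviation and d is the log2 effect sought. With s = 0.8 and d = 1, this gives 7.1, so plan eight independent transfections. Run both plasmids together each time, average the log2 ratios, and convert the mean and its 95% confidence limits back to fold changes.

Findings differ among laboratories, so check the fourfold expectation against your own interval and report what you measure.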